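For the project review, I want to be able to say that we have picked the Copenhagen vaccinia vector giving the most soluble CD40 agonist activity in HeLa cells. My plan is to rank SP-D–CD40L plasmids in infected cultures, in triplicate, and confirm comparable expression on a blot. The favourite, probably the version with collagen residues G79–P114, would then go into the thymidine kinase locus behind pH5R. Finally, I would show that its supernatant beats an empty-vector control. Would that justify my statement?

I need to add the collagen-free linker design as a second virus before making that claim. Beating empty vector only shows that my payload works. The 12-repeat collagen fusions outperform the linker design after transfection, but the order flips in recombinants, where they yield less protein and their supernatants are much weaker. Why the yield falls remains unresolved.

Triplicates would just make me more confident of the plasmid ranking. Even the matching bands would offer false comfort, because expression is similar at that stage and the deficit appears in the viruses.

So the comparator will carry a signal peptide followed by human SP-D A21–S45 and D223–E252, then (GGGS)3, then the CD40L ectodomain. I will put each recombinant on identically seeded HeLa cells at a multiplicity of 0.1 and take the medium after 48 hours for an activity titration and an immunoblot. At the review I will nominate whichever gives more activity, and describe it as the better of the two viruses compared.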